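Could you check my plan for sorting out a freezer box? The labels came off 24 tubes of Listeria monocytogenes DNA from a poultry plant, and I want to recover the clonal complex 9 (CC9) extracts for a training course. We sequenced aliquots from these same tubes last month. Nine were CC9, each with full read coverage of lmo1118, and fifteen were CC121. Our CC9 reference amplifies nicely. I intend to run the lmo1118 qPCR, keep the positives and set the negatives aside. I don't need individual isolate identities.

Your plan is sound. Setting negatives aside causes trouble when you screen uncharacterised isolates, because some members of a CC9 clone may lack lmo1118 even though the reference has it. In that setting, you would need to identify negatives as something else or sequence them. Here, the reads already show the gene in every CC9 extract, and you will be testing that very DNA. The box holds no marker-free CC9 for you to miss.

Give each tube a new number, measure its concentration, and dilute an aliquot to your usual input. Run the assay with your reference, a known CC121 extract and a no-template control. Call positives using your laboratory's established cutoff, checking that they cluster early with the reference.

You should find nine. If so, label them CC9 and put the other fifteen away. If the count differs or a curve is borderline, check the dilutions and repeat the reactions, looking for pipetting error, inhibition or contamination. You have no need for assays against other CCs or for further sequencing.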